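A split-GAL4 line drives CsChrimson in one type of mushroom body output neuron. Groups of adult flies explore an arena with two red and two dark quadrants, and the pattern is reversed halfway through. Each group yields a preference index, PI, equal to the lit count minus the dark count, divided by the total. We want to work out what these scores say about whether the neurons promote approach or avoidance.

Let b be baseline light preference and a the change caused by activation. Reversal cancels positional bias, leaving an expected PI of b + a. Testing against zero therefore assumes b = 0.

Yet effector-carrying empty split-GAL4 flies can seek red light even when empty GAL4 flies do not. Evidence is limited, so estimate b yourself with interleaved empty split-GAL4 controls, matching effector, retinal and lighting. Subtraction gives:

estimated a = mean experimental PI − mean control PI.

If b is positive, a score of zero implies a = −b, which is relative avoidance.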